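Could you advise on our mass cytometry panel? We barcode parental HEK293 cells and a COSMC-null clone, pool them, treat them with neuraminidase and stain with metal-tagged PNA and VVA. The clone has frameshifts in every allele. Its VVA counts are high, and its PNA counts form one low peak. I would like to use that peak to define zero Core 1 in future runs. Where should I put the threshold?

Low PNA counts in a complete COSMC knockout can represent real Core 1, because COSMC2, once presumed a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently. A threshold based on your clone could therefore discard genuine signal.

Define zero with a barcoded C1GALT1 knockout of the same line, treated identically. If your clone sits above it, also knock out COSMC2, since losing the excess would implicate that backup. This check matters because the explanation rests on lectin staining alone. Meanwhile, label the clone's Core 1 "strongly reduced".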